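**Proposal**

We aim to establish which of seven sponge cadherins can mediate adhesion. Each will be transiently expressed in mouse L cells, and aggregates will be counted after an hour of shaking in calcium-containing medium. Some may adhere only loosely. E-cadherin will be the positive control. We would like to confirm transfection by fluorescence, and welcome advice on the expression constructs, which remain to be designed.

**Review**

You want a visible marker in an assay where real activities may scarcely exceed background. Building the marker into the test construct can erase such activities while sparing a strong control.

Among cell-cell fusogens, weak proteins that work alone can score as inactive with IRES-GFP downstream, despite being untagged and in green cells. As the cause is unknown, I can only suspect the same for cadherins. If it applies, loosely adhesive ones would be dismissed while E-cadherin performed well.

Please base each call on an untagged ORF expressed alone, using one backbone throughout, and confirm transfection with a GFP plasmid in parallel dishes. If you want IRES versions, compare each with its own plain counterpart at matched times, which should expose any loss of aggregation. Retest any reporter-vector negative in the plain format before tagging it.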